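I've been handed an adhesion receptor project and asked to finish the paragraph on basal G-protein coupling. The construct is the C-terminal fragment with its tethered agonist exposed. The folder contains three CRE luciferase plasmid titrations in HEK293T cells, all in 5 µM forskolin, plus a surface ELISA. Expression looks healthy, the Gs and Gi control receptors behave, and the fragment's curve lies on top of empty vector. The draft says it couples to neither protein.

I can't keep that sentence yet. If the fragment activates both proteins, adding plasmid strengthens both sides and the curve could stay level. Our controls only show that each pathway is detectable alone.

I'll run a forskolin curve, then retitrate with none, a submaximal amount and a high amount, probably 0, 5 and 50 µM. I'll divide each reading by vector with identical cells, treatment and total DNA. A rise without forskolin and a fall at the top would suggest both pathways. Evidence for such reversals is thin, so I also want to separate the pathways directly.

At the middle concentration, pertussis toxin should uncover any Gs-driven rise, and Gαs/olf knockout should uncover Gi-driven suppression. The knockout may lose most of its forskolin response. If so, I'll add C-terminally truncated Gαs, which supports cyclase without coupling to receptors. Both control receptors go through everything.

If activity appears, I'll confirm it by dissociation BRET and see whether deleting the first three tethered-agonist residues removes it at comparable surface expression, including with Gi blocked. If everything stays flat with working controls, I'll write "no detectable constitutive Gs or Gi activity."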